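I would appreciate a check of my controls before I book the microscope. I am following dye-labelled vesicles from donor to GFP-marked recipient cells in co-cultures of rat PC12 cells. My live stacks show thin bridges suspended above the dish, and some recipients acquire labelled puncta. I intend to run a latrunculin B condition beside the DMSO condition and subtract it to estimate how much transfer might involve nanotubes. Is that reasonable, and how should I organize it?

Yes, it is reasonable. Latrunculin is a poor choice in Dictyostelium, where latrunculin B multiplies nanotubes and cytochalasin D is needed for a tube-free control. Your PC12 cells are mammalian, and their nanotubes depend on F-actin and are suppressed by latrunculin B. You can keep your design.

1. Try a short dilution series of latrunculin B. Choose the lowest concentration that removes the bridges while leaving cells attached and viable throughout the assay.
2. Wash labelled donors thoroughly, then plate them with recipients at the same ratio and density in every dish.
3. Once the cells attach, add latrunculin B or an equal amount of DMSO. Keep the drug present for the whole transfer period, because actin recovers after washout.
4. Acquire live z-stacks at 37 °C with 0.2–0.5 µm spacing, as fixation breaks fine bridges. Sample at least ten fields per condition in three independent experiments.
5. Use brightfield or a membrane label to count connections that run above the substrate. Calculate 100 × tubes / total cells to document suppression.
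6. Apply one intensity threshold to all dishes and calculate 100 × recipients containing donor puncta / total recipients. Check in the stacks that the puncta lie inside the cells.
7. Within each experiment, subtract the latrunculin percentage from the DMSO percentage. Report the mean difference and its variation across experiments.

Describe this difference as latrunculin-sensitive transfer, since actin disruption also affects uptake and cell movement. Giving donor-conditioned medium to recipients grown alone will help you assess dye carried through the medium. Finally, record time-lapse movies of connected pairs. Seeing a vesicle travel along a bridge and enter the recipient provides direct support for the nanotube route.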